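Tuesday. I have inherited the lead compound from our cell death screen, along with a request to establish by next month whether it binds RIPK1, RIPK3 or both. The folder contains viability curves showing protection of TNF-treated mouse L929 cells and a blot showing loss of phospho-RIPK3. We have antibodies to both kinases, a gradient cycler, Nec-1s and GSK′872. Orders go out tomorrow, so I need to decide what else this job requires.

Order recombinant mouse RIPK1 and RIPK3 kinase domains, and let purified protein decide RIPK3 binding. I could start a cellular thermal shift assay (CETSA) today, but I would have no working RIPK3 control. Although GSK′872 binds and inhibits the purified kinase, I should expect its cellular curve to sit on vehicle even at 20 µM. A dual inhibitor could then pass as RIPK1-selective. The phospho-blot cannot help, since blocking RIPK1 upstream also removes that signal.

I will melt 6–12 µg protein in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. The lead gets threefold dilutions from 30 µM, alongside 30 µM GSK′872 for RIPK3 and Nec-1s for RIPK1. I will trim traces after their peaks, fit Boltzmann midpoints and subtract vehicle.

Then I will measure ADP production using 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 defining complete inhibition. If only GSK′872 responds in both tests, our lead probably spares this domain. CETSA with Nec-1s remains my test of cellular RIPK1 engagement.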